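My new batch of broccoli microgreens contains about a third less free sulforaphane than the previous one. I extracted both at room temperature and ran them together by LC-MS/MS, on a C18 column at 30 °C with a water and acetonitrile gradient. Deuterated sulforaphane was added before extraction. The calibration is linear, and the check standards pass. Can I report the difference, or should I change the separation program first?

Keep your program and quantify as usual. The separation itself becomes a concern in gas chromatography, where sulforaphane spends minutes in a hot column and can decompose to 3-butenyl isothiocyanate. There you would hold the oven at 150 °C until it eluted and look for a broad hump ahead of its peak. Your separation takes place in liquid at 30 °C, so that cause of loss is absent.

Divide each sulforaphane area by the area of the deuterated standard, read the concentration from your calibration, and correct for extract volume, dilution and tissue mass. The labeled standard compensates for extraction losses and differences in ionization. Make the routine checks that blanks are clean, ion ratios match the standards and all samples lie within the calibrated range.

Then compare the batches on the same weight basis, using independently prepared extracts, and report the difference with its uncertainty. Describe it as a difference in free sulforaphane, since you have not measured the protein-bound form or unhydrolyzed glucoraphanin.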